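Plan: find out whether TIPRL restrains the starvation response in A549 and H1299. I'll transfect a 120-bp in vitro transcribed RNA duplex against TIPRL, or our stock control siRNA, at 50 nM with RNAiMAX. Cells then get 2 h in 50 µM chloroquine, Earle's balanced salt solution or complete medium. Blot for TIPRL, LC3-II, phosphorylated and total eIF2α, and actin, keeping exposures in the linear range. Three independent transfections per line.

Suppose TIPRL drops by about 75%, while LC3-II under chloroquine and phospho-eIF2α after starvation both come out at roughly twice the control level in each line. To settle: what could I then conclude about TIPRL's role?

Let's follow what the cell receives. A 120-bp duplex arriving in its cytoplasm looks like a virus. PKR needs only about 30 bp to dimerise and activate, and it phosphorylates eIF2α directly. Any 5′ triphosphate left from transcription also triggers RIG-I, inducing interferon and more PKR. Long before we add chloroquine or starve them, these cells are probably slowing translation and increasing autophagy. Cells given the short control siRNA largely escape this.

Could that give a twofold change in both markers? At 50 nM it easily could, and agreement between lines doesn't help because both can sense duplex RNA. Dicer can still generate siRNAs, so the knockdown may be real without causing either change. Those siRNAs might also silence unintended transcripts, but that requires a chance hit on this pathway, whereas PKR acts on our exact readout.

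We could conclude that TIPRL fell, but not that it restrains the starvation response, because an antiviral response is the likelier explanation. We should repeat with two independent synthetic 21-nucleotide siRNAs, a matched control and rescue by resistant TIPRL. An unrelated 120-bp duplex made the same way, blotted for phospho-PKR and phospho-eIF2α in fed and starved cells, would expose the artefact.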